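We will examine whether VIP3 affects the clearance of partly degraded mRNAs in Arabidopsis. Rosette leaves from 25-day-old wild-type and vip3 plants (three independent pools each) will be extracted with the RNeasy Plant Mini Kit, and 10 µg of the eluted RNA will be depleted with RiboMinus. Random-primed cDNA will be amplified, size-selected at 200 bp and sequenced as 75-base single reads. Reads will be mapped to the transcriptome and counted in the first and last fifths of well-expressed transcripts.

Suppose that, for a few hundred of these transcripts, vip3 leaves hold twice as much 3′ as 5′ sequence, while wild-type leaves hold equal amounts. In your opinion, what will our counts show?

I first ask whether the extra 3′ material reaches the sequencer. RNeasy recovers RNA below about 200 nucleotides poorly, and size selection also disfavours short pieces. To erase the signal, most of the excess would have to be that small. But a fifth of a typical transcript is roughly 300 to 400 nucleotides, so intermediates spanning it should survive both steps. RiboMinus and random priming require neither a cap nor a poly(A) tail, so decapped or deadenylated pieces remain countable.

Could genomic DNA dilute the difference? It would add about equally to both ends, and reducing 2:1 to 1.5:1 would take as many DNA reads as genuine 5′ reads. For well-expressed transcripts after column purification, I find that implausible.

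Priming and amplification also make coverage uneven, especially near transcript ends, but those biases should largely cancel when I compare the same transcript between genotypes.

I therefore expect your counts to show the difference, with those few hundred transcripts having a 3′:5′ ratio roughly twice as high in vip3 as in wild type. Wild-type ratios need not be exactly one, and the effect may be smaller for unusually short transcripts or fragments.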